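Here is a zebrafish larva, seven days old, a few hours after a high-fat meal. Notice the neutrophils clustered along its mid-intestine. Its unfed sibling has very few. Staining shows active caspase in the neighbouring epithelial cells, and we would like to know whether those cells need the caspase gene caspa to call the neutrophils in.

Simply add ordinary caspa morpholino to the water. Use 20 micromolar from day six, wait 24 hours, and keep it there throughout the meal and the response, treating siblings with control oligo. Egg injection would have largely worn off by now. You might expect soaking to fail through endosomal trapping, yet specialized mid-intestinal enterocytes pinocytose enough for some to reach its target, without gavage or a carrier. Knockdown is partial and restricted to those cells. Few genes have been tried this way, so measure the reduction in that segment, and count your neutrophils there.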